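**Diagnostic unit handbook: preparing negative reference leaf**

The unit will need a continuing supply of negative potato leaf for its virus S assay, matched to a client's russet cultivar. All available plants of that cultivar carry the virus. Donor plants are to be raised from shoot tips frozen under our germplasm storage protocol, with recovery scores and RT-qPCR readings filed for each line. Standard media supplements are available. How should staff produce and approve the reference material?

The freezing protocol was designed for storage, where regrowth is the goal, and the virus to be removed is S. Potato frozen after an ordinary PVS2 exposure keeps this virus. Leaf from such donors would put true signal into our negative controls and make sound assay runs look contaminated.

1. Culture the source shoots for four weeks with ribavirin at 100 mg/L. This step matters most, because it leaves most plants clean after freezing. If ribavirin is unavailable, use two weeks of 40°C days lasting 16 hours and 28°C nights, which leaves a fifth to two-thirds clean after freezing.
2. Dissect plenty of 1 mm apical tips, since regrowth will be only about 10–30% with ribavirin or 10–25% with heat.
3. Condition them in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours, so that they tolerate water loss.
4. Allow 60 minutes in PVS2 at 22°C, followed by an hour on foil in liquid nitrogen. Pretreated tips need no longer exposure. Using 135 minutes is a thinly supported last resort for freezing alone and costs at least 95% of tips.
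5. Plunge into 1.2 M sucrose preheated to 40°C, then leave for 20 minutes at room temperature. Fast warming limits ice damage.
6. Rest the tips overnight on 0.6 M sucrose to soften the osmotic change. Move them to recovery medium and exclude light for a week.
7. Register each organized shoot as a separate line, because clean and infected shoots can come from one batch.
8. Assay at three months, and reassay negatives after three greenhouse months, giving any residual virus time to become detectable.

Approve reference leaf only from lines that are negative on both occasions.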